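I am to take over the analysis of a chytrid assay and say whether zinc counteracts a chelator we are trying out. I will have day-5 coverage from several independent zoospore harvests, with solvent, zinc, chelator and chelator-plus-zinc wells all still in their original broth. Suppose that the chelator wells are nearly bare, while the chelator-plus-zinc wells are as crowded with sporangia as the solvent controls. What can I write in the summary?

My first thought is whether day 5 is too early to judge. It can be when a metal appears to do nothing. *Batrachochytrium salamandrivorans* zoospores held for five days in broth with 20 µM phenanthroline show no detectable rescue by zinc or magnesium, although either metal partly restores their later growth in plain medium. That benefit depends on the dose and the organism. Before writing a negative, then, I would bracket the chelator dose, move all wells to plain medium and compare them again four days later.

Here, though, zinc would already have brought growth up to control levels with the chelator present. There would be no negative result for a later reading to overturn. The coverage would be sporangia, so I would not be mistaking zinc precipitate for growth.

I can make the usual comparison of combined and chelator-only wells, accounting for harvest. It won't tell me how zinc acts or establish a metalloprotease target. If the data look as supposed, I will report rescue during exposure and finish at day 5.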